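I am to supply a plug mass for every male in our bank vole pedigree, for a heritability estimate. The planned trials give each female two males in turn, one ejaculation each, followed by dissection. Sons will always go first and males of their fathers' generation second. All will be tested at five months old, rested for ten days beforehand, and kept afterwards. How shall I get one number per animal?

Depletion from recent mating is the obvious concern, but ten days of rest should cover that.

What bothers me more is that I need a trait of one animal, and my specimen will have had two makers. I could hope for it to fall into two convenient parts. But things that set in contact can bond, and a later crack follows mechanical weakness, which need have nothing to do with origin.

So what would I get by calling the cervical part the first male's? In this species it can contain both males' protein, with the rear part representing only some of the second male's plug. In those trials I would be adding material from the older generation to the sons' records, and docking the older males by the same amount. Some of the variation I attributed to each animal would really be variation in breakage, and I might conclude that plug size is barely inherited when I had simply measured it badly. Nor could the balance tell me how much of a son's plug had been knocked out.

Would isotope labelling rescue the numbers? It would identify mixtures, but composition can vary along a plug, so a local share multiplied by the whole mass isn't dependable.

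I'll log position, mass and total for the pieces, mark both males as missing whenever a plug may be mixed, however neatly it divides, and report that count. The pedigree values will come from separate single matings, at least a week after the trials. If I can't get enough females, I'll use seminal vesicle mass, after checking in a subset that it predicts single-male plug mass.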